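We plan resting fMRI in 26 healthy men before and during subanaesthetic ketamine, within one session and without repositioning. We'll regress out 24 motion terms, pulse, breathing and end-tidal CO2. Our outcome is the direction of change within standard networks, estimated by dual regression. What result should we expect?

Day-to-day scanner variation is the usual worry, but both scans share a session. More interesting is your reliance on one clean-up. Agreement among participants can hide a dependence on processing that they all share. For that to overturn a conclusion, though, reasonable methods have to disagree about the quantity being reported.

They do for node-to-node connections under ketamine. Those mostly increase after physiological or tissue regression and mostly decrease after independent component denoising, probably because different artefacts remain.

You are asking about network dual regression, whose direction holds across those clean-ups. Component denoising strengthens its decreases without reversing them. Expect reduced connectivity within networks, run the regression as planned, and describe the result as a BOLD connectivity change under your stated clean-up.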